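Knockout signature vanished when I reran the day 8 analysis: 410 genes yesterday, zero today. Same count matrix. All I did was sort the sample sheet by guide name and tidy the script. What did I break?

You most likely scrambled the labels by sorting the sheet without reordering the count columns. DESeq2, edgeR and limma generally pair them by position, so knockouts and controls get mixed and the signal disappears.

Check these in order:

1. Test the alignment with `identical(colnames(counts), as.character(samples$sample_id))`, using your own object names. If it's false, run `counts <- counts[, as.character(samples$sample_id)]`, then rebuild the analysis object and refit. Also look for a hand-typed condition or batch vector that still follows the old order.

2. If the labels are right, check the contrast. Tidying may have changed the reference level or the order of design terms, and DESeq2 reports the last term by default. Name the knockout versus control comparison explicitly.

3. If that's fine too, inspect the unfiltered results. Small adjusted p-values there mean a downstream filter broke, such as a flipped inequality or a changed fold change cutoff.

The quickest confirmation is to plot a few of yesterday's top genes by sample, coloured by today's labels. Two clear groups with mixed colours means mislabelling.

If nothing turns up, run yesterday's script and the original sheet in a fresh session, then reapply your edits one at a time. Once the 410 are back, wrap the alignment test in `stopifnot()` so it can't happen silently again.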